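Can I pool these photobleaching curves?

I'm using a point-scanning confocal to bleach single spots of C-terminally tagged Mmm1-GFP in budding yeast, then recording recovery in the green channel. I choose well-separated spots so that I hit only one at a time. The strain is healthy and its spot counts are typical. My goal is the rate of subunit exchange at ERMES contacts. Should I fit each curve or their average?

Best answer: Either fit could assign an exchange rate to contacts using spots that are something else. Expect about one cell in four with this fusion to contain Mmm1 clusters away from mitochondria and without detectable ERMES partners. The protein's anchor is in the ER, and good growth and typical counts do not validate any single spot. Choosing isolated spots might even favour the strays.

Because you want Mmm1's own kinetics, add a mitochondrial matrix marker and ideally label a second subunit. Before each bleach, take a whole-cell stack with 0.2–0.3 µm spacing, and accept the spot only if it touches or overlaps a mitochondrion in a single slice. Keep recording the marker to confirm association throughout recovery. Persistence alone is not a proven test.

Fit the accepted curves individually, and report the proportions of excluded spots and affected cells, since the frequency is not well established across strains. Your current curves describe only "Mmm1 foci". If another subunit would answer your question, use endogenous Mdm12 or Mdm34 with a C-terminal tag and the same marker.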